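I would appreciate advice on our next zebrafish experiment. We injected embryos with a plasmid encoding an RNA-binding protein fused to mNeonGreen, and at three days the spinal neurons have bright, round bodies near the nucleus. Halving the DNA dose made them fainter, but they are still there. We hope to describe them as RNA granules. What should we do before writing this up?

First test whether the tag makes those bodies. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in C. elegans neuronal cell bodies, even weakly at single copy. Lowering the dose or moving the tag can therefore preserve an artefact. That evidence is limited and may not extend to fish, so check directly. Express mNeonGreen alone, matching promoter, level, neurons and age. Also rebuild the fusion with monomeric EYFP (A206K), which stays diffuse in worm neurons. Claim granules only if they survive the swap at near-native expression, are absent with the tag alone, and match a granule marker.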